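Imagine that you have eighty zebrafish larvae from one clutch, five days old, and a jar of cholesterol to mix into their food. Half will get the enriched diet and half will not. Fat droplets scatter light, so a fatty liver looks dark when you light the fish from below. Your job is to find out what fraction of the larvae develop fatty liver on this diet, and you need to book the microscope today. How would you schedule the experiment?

Most of you would feed for a week and look straight away, or perhaps skip one day's meals, worrying that any longer would burn off the fat. You would miss something like a quarter to a third of the responders. These livers actually grow darker without food. One day gains you little, but after two days nearly all responders show. Fat may be arriving from other tissues, although that is unproven. Doubling the cholesterol will still leave you with plenty of clear livers in fed fish.

So build your schedule around a 48-hour fast. From day five, feed 4% cholesterol by weight twice daily. Give the siblings food prepared identically, minus the added cholesterol. On day twelve, serve the last meal at noon, and at two o'clock move both groups into clean water with no food. They get nothing on day thirteen and nothing on day fourteen. Book your microscope for two o'clock on day fourteen.

Anesthetize the larvae, lock the lamp, exposure and white balance, and take your pictures. Call each liver dark or clear, then divide its mean gray value by that of the muscle beside it. The smaller the number, the darker the liver.

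Now look at your controls. Starvation alone can eventually make a liver fatty, so they must still be clear. Confirm the fat in a few fish with Oil Red O or a lipid droplet reporter.

The evidence for this timing is modest, and strains differ. Keep some larvae in individual wells, photograph them at 0, 24 and 48 hours, and use the time that best separates the diets. Don't assume that longer is better, or that this works in adults.

Finally, call your result fasting-associated steatosis and state the length of the fast. Darkness cannot tell you which lipid is present, or whether there is inflammation or fibrosis.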